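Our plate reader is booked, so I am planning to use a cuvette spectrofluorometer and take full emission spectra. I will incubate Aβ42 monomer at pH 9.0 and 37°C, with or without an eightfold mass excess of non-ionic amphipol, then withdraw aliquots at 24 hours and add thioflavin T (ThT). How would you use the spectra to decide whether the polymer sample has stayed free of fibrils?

Most people would integrate the emission peak and take a small area to mean no fibrils. However, this mixture contains abundant fibrils despite weak ThT fluorescence, and a cuvette instrument relies on the same dye.

Save some of each incubation. Dilute it to 15 μM, adsorb it on glow-discharged carbon grids, stain with 0.75% uranyl formate, and compare several fields by electron microscopy. Whether the polymer hinders the dye or lowers fibril mass remains open, so a claim of partial inhibition needs dye-free quantification. If the peak is small, let the images decide whether fibrils are present.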